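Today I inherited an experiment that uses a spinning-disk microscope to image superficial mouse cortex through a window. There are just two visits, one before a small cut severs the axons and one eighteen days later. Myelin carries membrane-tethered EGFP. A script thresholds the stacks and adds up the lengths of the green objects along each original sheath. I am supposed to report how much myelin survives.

A spinning disk is still a confocal, and these sheaths have lost their axons. Their bright remnants may be linked by membrane too faint for it, so the script probably overcounts loss.

I need two-photon imaging at 920 nm for both visits, with detection set on already degenerating sheaths. I will trace through faint links, deduct only shortened ends and blank gaps over roughly 1.5 µm, and divide by baseline length. Since the bias is unmeasured, I will compare both instruments on the same sheaths in one session. Our existing numbers are likely minimums.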